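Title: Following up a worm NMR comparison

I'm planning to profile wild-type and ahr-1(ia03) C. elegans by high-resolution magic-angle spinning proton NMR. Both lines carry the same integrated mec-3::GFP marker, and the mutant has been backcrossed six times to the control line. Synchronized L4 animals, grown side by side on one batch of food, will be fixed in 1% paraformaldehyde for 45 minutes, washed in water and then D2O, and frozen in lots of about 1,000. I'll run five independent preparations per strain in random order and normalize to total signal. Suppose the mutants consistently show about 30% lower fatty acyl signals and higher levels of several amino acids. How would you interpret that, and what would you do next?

The straightforward interpretation is that losing ahr-1 shifts L4 metabolism toward less mobile lipid, probably storage triglyceride, relative to amino acids. With total-signal normalization, these are changes in proportion.

Could the GFP marker be responsible? Both strains carry the same insertion, so any ordinary burden from it is shared, and mec-3 drives expression in only about ten neurons. To create this difference, it would have to interact specifically with ahr-1 loss strongly enough to shift whole-animal lipid by nearly a third, which is very unlikely. Six backcrosses also make unlinked background mutations an unlikely cause.

Next, I would measure triglyceride and the affected amino acids per worm or per unit protein to obtain absolute changes, and use Oil Red O to locate the fat loss. I would then test rescue with wild-type ahr-1, and examine pharyngeal pumping and lipid synthesis and oxidation genes to begin separating intake from turnover. Your result would stand as good evidence that ahr-1 influences the balance of lipids and amino acids.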